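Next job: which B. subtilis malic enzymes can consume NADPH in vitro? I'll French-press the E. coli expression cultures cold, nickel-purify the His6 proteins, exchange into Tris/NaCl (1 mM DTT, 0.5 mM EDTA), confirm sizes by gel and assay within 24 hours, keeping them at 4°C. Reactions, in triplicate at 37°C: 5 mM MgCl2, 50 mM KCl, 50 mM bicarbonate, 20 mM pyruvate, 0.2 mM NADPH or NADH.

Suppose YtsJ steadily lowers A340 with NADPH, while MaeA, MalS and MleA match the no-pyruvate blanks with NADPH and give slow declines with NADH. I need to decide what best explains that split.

The split could reflect cofactor preference or damage to three of the preparations, so the first check is whether the mixture permits reductive carboxylation. Near pH 7.5, 50 mM bicarbonate supplies roughly 2 mM CO2, about ten times the cofactor, while pyruvate is in hundredfold excess. Equilibrium should allow most of the cofactor to oxidize, giving a fall approaching 1 absorbance unit in a 1 cm path. The driving force is nearly identical for NADH and NADPH, so neither depletion nor equilibrium explains the split.

Tagging or purification could inactivate a protein, but cold handling and assay within a day are mild, and even undiluted storage buffer would chelate only a tenth of the magnesium. More tellingly, general damage would remove activity with both cofactors, whereas these preparations still oxidize NADH. Slow rates are unsurprising for enzymes running against their usual direction.

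That argument assumes the NADH activity is their own. As a rough estimate, 10 µg of protein containing 0.1% E. coli lactate dehydrogenase at 100 U/mg would give 0.006 absorbance units per minute in 1 mL. Carryover could therefore contribute to a slow decline, but it would not explain YtsJ's NADPH activity, and three separately inactivated enzymes remain the less economical explanation. Bicarbonate dependence, or a forward assay with malate and NAD+, would confirm the assignment.

The best explanation is different cofactor specificity. YtsJ accepts NADPH, most likely for reductive carboxylation of pyruvate, while MaeA, MalS and MleA prefer NAD(H) and consume no detectable NADPH under these conditions.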